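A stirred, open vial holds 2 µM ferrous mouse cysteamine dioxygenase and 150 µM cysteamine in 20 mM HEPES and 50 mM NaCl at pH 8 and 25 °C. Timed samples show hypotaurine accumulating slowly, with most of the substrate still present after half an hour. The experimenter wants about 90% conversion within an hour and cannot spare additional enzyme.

Begin with v = kcat[E][S]/(KM + [S]). Because KM is millimolar, this reduces to v ≈ (kcat/KM)[E][S]. Substrate therefore decays exponentially, and 90% conversion takes 2.303/((kcat/KM)[E]).

With enzyme fixed, only kcat/KM can shorten the wait. In ordinary buffer it is roughly 75 M⁻¹s⁻¹, implying over four hours. In 55% glycerol it is around 500 M⁻¹s⁻¹, implying about forty minutes if the enzyme stays active. The likely cause is a shift toward productive, bidentate cysteamine binding at the iron. General crowding cannot supply this, since sucrose, PEG-200 and BSA inhibit, and a little glycerol is insufficient.

For each mL, therefore, combine 688 µL of 80% glycerol, 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl. Add water, allowing for the remaining additions and any glycerol they carry. Equilibrate with air, add enzyme and then fresh cysteamine, and keep aerating gently.

These estimates rest on slender evidence. Verify them at 0, 40 and 55% glycerol, using enzyme-free controls and hypotaurine standards in matching solvent.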